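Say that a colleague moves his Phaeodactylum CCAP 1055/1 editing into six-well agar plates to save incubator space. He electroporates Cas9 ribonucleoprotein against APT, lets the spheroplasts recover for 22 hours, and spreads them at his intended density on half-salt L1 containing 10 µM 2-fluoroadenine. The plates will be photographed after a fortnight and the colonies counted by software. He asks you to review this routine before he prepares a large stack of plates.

The agar needs one more ingredient, which is adenine at 5 µg/ml. Whether they are in wells or dishes, newly edited cells on 2-fluoroadenine alone yield only a small fraction of the colonies they would give with it. His software could count perfectly and still make a successful edit look like a failure.

It is natural to omit a compound that inhibits wild type and is salvaged by the very enzyme being knocked out, but that reasoning misleads here. He should mix adenine into the selective agar before filling any wells.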